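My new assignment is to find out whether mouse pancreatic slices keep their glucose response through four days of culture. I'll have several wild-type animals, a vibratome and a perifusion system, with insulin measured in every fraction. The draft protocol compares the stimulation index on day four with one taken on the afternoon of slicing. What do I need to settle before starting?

The afternoon baseline needs attention. In 120 µm human slices cut on site, the index is lower that day than after 24 hours of culture, which flatters anything measured later. That isn't established for mice, so I should check for it here.

I'll alternate consecutive slices from each animal between immediate perifusion and perifusion after a 24-hour rest, with replicate chambers and identical washout. I'll record the index and secretion relative to insulin content, keeping the absolute basal and stimulated values in view.

If both measures match closely across the two days, the afternoon baseline is adequate. Noisy data won't count as a match. If responses weaken overnight, I'll revisit my culture conditions. If resting increases the index or the response above basal, I'll use rested baselines, though that wouldn't tell me whether stress had eased or leakage had subsided.

I'll run this split first and choose the baseline timing from it, then compare each mouse's day-four slices with its own baseline.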